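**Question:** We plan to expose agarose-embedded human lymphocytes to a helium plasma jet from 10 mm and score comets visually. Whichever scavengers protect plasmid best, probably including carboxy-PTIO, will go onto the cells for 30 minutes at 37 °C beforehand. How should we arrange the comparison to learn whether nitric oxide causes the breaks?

**Best answer:** You are choosing an additive on naked DNA and then giving it to something with membranes, metabolism and nucleases. There it may cause the very injury it was meant to prevent, hiding any benefit. Your treated comets would look no better, and you would wrongly dismiss nitric oxide.

Carboxy-PTIO can do this. Despite protecting plasmid, it can by itself give about 60% comet damage in lymphocytes, with plasma adding nothing. Results are mixed, and it appears harmless in some other cells and assays, so check yours.

First incubate unexposed, embedded lymphocytes with each scavenger at the planned concentration, time and temperature, alongside solvent, buffer and a positive control. If damage exceeds buffer beyond replicate variation, reduce the concentration or time and confirm that plasmid is still protected. Failing that, change scavenger. Then run scavenger and vehicle at zero and several exposure times, below the scoring ceiling, in three independent experiments.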